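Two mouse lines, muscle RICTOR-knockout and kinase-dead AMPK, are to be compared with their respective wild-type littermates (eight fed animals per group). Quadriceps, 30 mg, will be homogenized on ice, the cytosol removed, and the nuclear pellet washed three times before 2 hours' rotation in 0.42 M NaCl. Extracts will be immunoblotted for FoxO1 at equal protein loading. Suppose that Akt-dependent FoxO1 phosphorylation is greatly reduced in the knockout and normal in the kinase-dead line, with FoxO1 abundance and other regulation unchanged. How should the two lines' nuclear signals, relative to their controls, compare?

Let's begin with what moves FoxO1. Akt phosphorylation promotes 14-3-3 binding and nuclear exclusion, and fed animals have insulin driving that process. Wild-type muscle should therefore hold much of its FoxO1 in the cytosol, leaving room for a nuclear increase when phosphorylation falls.

Could cytosolic FoxO1 follow the pellet and distort that? If each wash leaves roughly a tenth of the liquid behind, three washes leave about a thousandth of the soluble carryover. Incompletely broken fibers would retain more, but we would need contamination comparable to the true nuclear signal to obscure much. Since total FoxO1 is unchanged, this would compress the knockout difference rather than create it. GAPDH and a nuclear marker can confirm the separation.

Then we ask what the handling does. Homogenization and washing can let some protein leak from nuclei, and phosphatases can act in the lysate. However, ice and dilution largely stop active transport, so dephosphorylation after lysis will not reload control nuclei. Leakage would have to be nearly complete or strongly genotype-dependent to erase the contrast, and we have no reason to expect either. We keep the two-hour rotation cold, with protease inhibitors.

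The salt also has a second job. At 0.42 M it releases transcription factors, but it dissolves some myosin from the myofibrils that pellet with muscle nuclei. That takes up part of our equal protein load and weakens the FoxO1 band. It should do so similarly in mutants and littermates, which a total-protein stain will show, so it mainly costs sensitivity.

We should therefore see more nuclear FoxO1 in the RICTOR knockout than in its controls, and little or no change in the kinase-dead AMPK line. The knockout's ratio should be above one and the kinase-dead ratio near one, although the phosphorylation change alone does not tell us the size of the increase.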